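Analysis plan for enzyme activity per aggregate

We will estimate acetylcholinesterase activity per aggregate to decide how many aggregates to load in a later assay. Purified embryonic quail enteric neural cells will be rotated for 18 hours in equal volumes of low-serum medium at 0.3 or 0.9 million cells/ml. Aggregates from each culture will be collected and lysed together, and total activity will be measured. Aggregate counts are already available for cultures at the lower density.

The usual shortcut would triple the existing count, but this assumes a constant aggregate size. Despite self-limiting growth, cultures this dense tend to form smaller aggregates, so tripling would understate number and overstate activity per aggregate. A diameter reduction of one fifth would make the error about twofold. We will therefore tile each entire sample before lysis, starting at 20×, and divide activity by its own count, including small aggregates. Because the density effect has limited support, we will also compare diameters across independent preparations and set loading separately for each density.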